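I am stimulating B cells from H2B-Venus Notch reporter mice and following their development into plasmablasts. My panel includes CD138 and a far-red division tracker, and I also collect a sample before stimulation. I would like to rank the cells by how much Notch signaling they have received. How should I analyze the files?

First test whether brightness tracks differentiation. Within one division peak, bin cells by CD138 and compare Venus-low fractions. Expect more dim cells as CD138 rises, in which case correcting for division will not give a trustworthy ranking. Inspect your starting sample too, since about half of marginal zone cells are already dim despite high Hes1 and appear primed to differentiate. Measure Hes1 or Dtx1 in bright and dim fractions before calling either unsignaled. The evidence is correlative and from one line, so measure the effect yourself.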